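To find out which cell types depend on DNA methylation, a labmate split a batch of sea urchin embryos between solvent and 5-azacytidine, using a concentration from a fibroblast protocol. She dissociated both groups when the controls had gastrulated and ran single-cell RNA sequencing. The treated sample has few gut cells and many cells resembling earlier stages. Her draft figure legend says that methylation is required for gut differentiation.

That legend could credit demethylation with an arrest caused by toxicity. Nothing here shows that methylation fell, and single-cell resolution cannot fill that gap. In Owenia embryos, 5-azacytidine can prevent gastrulation with no detectable loss. Swapping analogs blindly is no safer, because zebularine is usable but weak in Owenia and highly toxic in Nematostella, where the non-nucleoside GSK-3484862 works well.

Before making more libraries, she should divide at least three independent crosses among several inhibitors and matched solvent controls. The panel should include about 5 µM GSK-3484862 and 10–100 µM zebularine. She should count arrested embryos separately from small but patterned larvae, then obtain the fraction of methylated CpG calls by shallow enzymatic methyl sequencing with conversion controls.

She can adopt the lowest dose giving a repeatable loss with gastrulation and body plan preserved. That loss, d, may be just a few percent. With s as the standard deviation of paired differences, detecting it with 80% power takes about 8(s/d)² + 2 crosses. Any claim about gut differentiation also needs independent support, such as genetic disruption.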